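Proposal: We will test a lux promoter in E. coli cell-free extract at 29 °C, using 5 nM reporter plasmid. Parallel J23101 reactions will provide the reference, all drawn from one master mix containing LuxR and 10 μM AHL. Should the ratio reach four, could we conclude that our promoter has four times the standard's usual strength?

Review: The shared mix puts your benchmark under treatment, and any ground a benchmark loses is credited to the sample. Collagen offers a precedent: glycation shortens its starting spacing, so fibrils seem stretchier without reaching a longer final spacing.

In living E. coli, LuxR plus AHL can repress J23101 severalfold at high doses. The mechanism is unknown, so I can only suspect it in extract. Still, a ratio of four might come largely from a weakened standard.

Please add AHL separately, and normalize to J23101 reactions containing LuxR and solvent. As a diagnostic only, run J23101 with neither component, each alone and both, with PlacIQ alongside. Specific repression should appear only with both, and leave PlacIQ steady.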